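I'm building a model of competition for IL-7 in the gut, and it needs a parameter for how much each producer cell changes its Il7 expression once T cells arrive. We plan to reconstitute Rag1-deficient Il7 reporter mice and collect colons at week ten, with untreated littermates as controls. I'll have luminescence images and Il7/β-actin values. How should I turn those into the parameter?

Your images will sum light from every reporter-expressing cell, while qPCR divides one pooled transcript by another. Neither is a per-cell quantity. After transfer, the colon wall thins and intestinal light falls, yet colonic Il7/β-actin rises modestly, so your parameter could take either sign depending on the assay.

Labs differ on this, and the split isn't established within individual animals. Image each week-ten colon, then take matching pieces for histology and qPCR against β-actin and two other validated references. Drop β-actin if only its ratio rises. Tabulate light, relative mRNA and epithelial size separately, treating differences within mouse-to-mouse scatter as inconclusive. Even agreement would not supply your parameter, and whether an mRNA rise reflects expression, cell mixture or the reference is unsettled.

For the model, first try measuring nascent Il7 RNA in matched, sorted producers. Also count producers and calculate:

Fold change in light per producer = fold change in light ÷ fold change in producer number.

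Neither approach is validated here, so enter the estimate as provisional and run the model across its plausible range.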